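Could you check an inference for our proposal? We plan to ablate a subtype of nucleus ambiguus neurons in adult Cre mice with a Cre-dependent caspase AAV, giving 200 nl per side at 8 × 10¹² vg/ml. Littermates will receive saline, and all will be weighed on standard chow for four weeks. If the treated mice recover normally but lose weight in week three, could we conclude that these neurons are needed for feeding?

Your groups differ both in the intended manipulation and in exposure to the agent that delivers it. If that agent can do delayed harm of its own, its effects will look like a slowly developing phenotype, and normal early recovery won't separate the two.

AAV in the mouse ventrolateral medulla has been reported to cause sudden toxicity two to three weeks after injection. Nobody knows why, although the region supports swallowing, breathing and blood pressure. Your saline mice escape that risk, so you could credit the subtype with a decline that would have happened with no targeted ablation.

Give Cre-negative littermates the same vector and dose, and reconsider your 1.6 × 10⁹ vg per side. For AAV9-CAG reporters, dilution to 1–2 × 10¹² vg/ml, usually tenfold, with 50 nl at each of three sites, reportedly avoids the toxicity while still labeling cardiac axons. That is at most 3 × 10⁸ vg per side. It is only a starting point for your construct, so pilot it in both genotypes for four weeks, with daily health checks and humane endpoints agreed beforehand. Count neurons to confirm ablation, and reduce the dose if Cre-negative mice decline.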